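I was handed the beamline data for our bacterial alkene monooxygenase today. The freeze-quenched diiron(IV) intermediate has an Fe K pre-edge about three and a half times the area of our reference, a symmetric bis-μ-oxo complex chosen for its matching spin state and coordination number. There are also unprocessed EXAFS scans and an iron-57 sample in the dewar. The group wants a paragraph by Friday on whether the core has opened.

The reference is symmetric, and that limits what I can conclude. Matching spin and coordination leaves bridge distortion uncontrolled. Pulling both bridges toward one iron increases 3d–4p mixing and can roughly quadruple the calculated area with no terminal oxo. That figure has slim computational support, so I need to check it for our ligands. For now, I can only write that at least one iron is far from centrosymmetric.

I'll build symmetric closed, distorted closed, and open models inside the protein, varying terminal protonation and hydrogen bonds. Then come the two tests that matter most. I'll fit the EXAFS for Fe–Fe distance, expecting around 2.8–3.0 Å if closed and 3.2 Å upward if open. I'll also collect a Mössbauer spectrum and simulate each model with its two calculated isomer shifts and the measured quadrupole splitting. One narrow doublet would count against the distorted closed model, whereas two would leave either topology possible.

Afterward I'll check pre-edge shape and energy. I'll write "open" only if an open model alone fits everything together.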